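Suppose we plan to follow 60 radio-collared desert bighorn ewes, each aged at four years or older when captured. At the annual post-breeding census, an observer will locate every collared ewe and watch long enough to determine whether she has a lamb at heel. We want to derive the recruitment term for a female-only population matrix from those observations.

Begin with which animals can enter the denominator. Let A be the number of adult females observed and b the lambs present per adult female. Ignoring the rare lamb born to a yearling, the lamb count is L = bA.

If the denominator also contains F yearling females and M yearling males, the measured ratio is

R = bA / (A + F + M).

This is smaller than b whenever yearlings are included. That is a concern in ordinary desert bighorn composition surveys, which often record almost no yearlings, probably because many are taken for ewes. Rearranging gives L = R(A + F + M), which becomes RA + 2RF when M equals F. Hence, where yearlings persistently fall short, one pools them with ewes and assigns R to adult females and 2R to yearling females.

Here, however, the denominator is a list of known individuals, all at least four years old. No yearling can enter it, however closely it resembles a ewe. The derivation therefore continues simply.

1. Set F = M = 0. Then R = bA/A = b, so the observed ratio estimates adult recruitment directly.

2. Estimate b as lambs at heel divided by living collared ewes whose status is determined. If 21 of 60 had lambs, b would be 0.35.

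3. Multiply by the female share of lambs, usually 0.5. That would give 0.175 daughters per adult female.

4. In each projected year, apply survival first and multiply the adult females alive at the census by that value.

5. Check the total before the sex ratio is applied: 60 × 0.35 returns all 21 lambs.

The adults already account for every lamb, so a doubled yearling term would add lambs that do not exist. Use ordinary lambs per collared ewe, and apply it only to breeding females.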